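# Calling promoter and enhancer binders from histone-mark ChIP-MS

In mouse embryonic stem cells, histone-mark ChIP followed by mass spectrometry (ChIP-MS) miscalls the Polycomb complex PRC2 as an enhancer binder when the highest-scoring mark decides. Its subunits Suz12, Ezh2, Jarid2 and Mtf2 score slightly higher with H3K4me1 than with H3K4me3, although ChIP-seq places them at promoters. The PRC1 subunit Cbx7 and the non-Polycomb proteins Ctr9 and Ctcf also give near ties. They receive promoter calls, but their ChIP-seq signals correlate about equally with both marks.

Polycomb proteins bind promoters without favouring those rich in H3K4me3. Broad binding across regions similarly low in both marks may explain their near ties, but this has not been shown. The lean toward H3K4me1 could also reflect coarse scoring or unequal recovery, in which case its direction might differ in your hands.

A workable way to make calls is to average the emPAI abundance score over two independent ChIPs per mark. Require a Mascot score of 50 or more in at least one mark ChIP. Keep proteins whose best average emPAI is at least fivefold above each GFP control and threefold above at least one other mark, excluding cytoskeletal and cytoplasmic proteins. The highest average gives the predominant location: H3K4me3 means promoter, H3K4me1 enhancer and H3K9me3 heterochromatin. This rule agrees with ChIP-seq for most proteins checked, including the repressor Kdm5b, the weak-promoter binder Dppa2 and the enhancer binders Oct4 and Esrrb.

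Flag every Polycomb subunit and record each protein's H3K4me3/H3K4me1 ratio, since both steps cost almost nothing. No near-tie cutoff is established, so start from the margins of any calls that disagree with available ChIP-seq. Agreement among subunits of one complex is not independent confirmation.

The error is known in one cell line grown in serum and LIF and crosslinked with DSG and formaldehyde. Whether it extends to 2i medium, differentiated cells or formaldehyde-only crosslinking is not established.

Compare each replicate's ratios for PRC2, the promoter binder Polr2a and the enhancer binder Esrrb.

- If Polr2a and Esrrb look alike, troubleshoot the pulldowns first.
- If PRC2 clearly favours H3K4me3, keep its promoter call.
- If PRC2 nearly ties or favours H3K4me1, assign it from ChIP-seq.
- If you cannot check, withhold PRC2's enhancer call.

For any other protein, keep a call with a clear margin, and report a near tie as ambiguous unless ChIP-seq settles it.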